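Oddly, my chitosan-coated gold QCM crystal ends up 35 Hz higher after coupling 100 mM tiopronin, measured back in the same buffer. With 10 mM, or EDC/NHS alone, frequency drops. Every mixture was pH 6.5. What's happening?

My best bet is that 100 mM tiopronin is stripping some chitosan. Its thiol binds gold strongly and can displace adsorbed polymer or exchange with a thiol anchor layer, while at 10 mM the mass gain wins. On a 5 MHz crystal, 35 Hz corresponds to roughly 6 nm of hydrated film, although lost water would look much the same.

1. To test for displacement, expose a fresh film to 100 mM tiopronin at pH 6.5 without EDC/NHS. A similar rise with reduced dry thickness supports it. Use 10 to 20 mM in repeated short couplings, or crosslink the film first, and confirm that it stays at least as thick as a buffer-only control. If you use XPS, watch for rising gold signal, since total sulfur can climb as film is lost and thinning can start before gold-bound sulfur appears near 162 eV.
2. Heavy grafting could instead be expelling water, by removing charged amines and forming disulfides. Dry mass would then hold or increase while dissipation falls, meaning your coupling worked. Try 5 mM TCEP for 20 minutes if you need the thiols free.
3. Neutralising that much tiopronin also adds considerable salt, which can rearrange or loosen chitosan. Run a blank with matching NaCl, and precondition your films in it if it reproduces the shift.

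The most useful single check is the dry frequency before and after coupling, following a water rinse, because it separates lost polymer from lost water. If you need high substitution and the film won't survive, thiolate the chitosan in solution, dialyse it and then coat.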